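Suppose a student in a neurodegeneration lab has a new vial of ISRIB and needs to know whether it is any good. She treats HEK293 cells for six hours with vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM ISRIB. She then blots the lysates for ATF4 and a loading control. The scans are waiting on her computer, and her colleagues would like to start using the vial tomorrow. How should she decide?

She should compare the normalized ATF4 bands and accept the vial if induction is largely blocked. That test can mislead in primary rat cortical neurons, where ISRIB at these doses partly restores translation yet leaves ATF4 nearly intact, although a PERK inhibitor suppresses it. Labs disagree about that pattern, so measure both outputs if you work with neurons. Our student, however, used HEK293 cells, in which active ISRIB does suppress ATF4. If her band stays strong, she has good reason to question the stock or its dilution.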